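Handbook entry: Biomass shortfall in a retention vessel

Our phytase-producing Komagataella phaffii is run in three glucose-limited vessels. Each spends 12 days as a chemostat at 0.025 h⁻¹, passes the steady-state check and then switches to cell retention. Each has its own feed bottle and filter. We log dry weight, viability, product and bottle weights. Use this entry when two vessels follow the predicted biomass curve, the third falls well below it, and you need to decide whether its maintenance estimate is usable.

A low biomass curve arises when cells escape, receive less glucose than assumed, or spend more of it on maintenance. Maintenance can rise when the preceding slow chemostat has been prolonged. Here all three vessels switched after the same 7.2 volume changes, so that cause is absent and ordinary troubleshooting applies.

1. Spin down an effluent sample and examine it for cells. A leaking filter removes biomass, which the fit misreads as higher maintenance.
2. Calculate the actual flow from the bottle weights. Worn tubing can deliver less medium than the pump setting implies.
3. Assay the glucose in that vessel's feed. With negligible production and death, viable biomass approaches perfusion rate times feed concentration divided by maintenance, so a weak feed lowers the plateau.
4. Repeat the dry weight, viability and product measurements. Rates are expressed per viable biomass, and glucose used for product must be subtracted.
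5. Refit with the corrected inputs. If you find a fault but cannot quantify it, repeat the run, because its effect cannot be separated from maintenance.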